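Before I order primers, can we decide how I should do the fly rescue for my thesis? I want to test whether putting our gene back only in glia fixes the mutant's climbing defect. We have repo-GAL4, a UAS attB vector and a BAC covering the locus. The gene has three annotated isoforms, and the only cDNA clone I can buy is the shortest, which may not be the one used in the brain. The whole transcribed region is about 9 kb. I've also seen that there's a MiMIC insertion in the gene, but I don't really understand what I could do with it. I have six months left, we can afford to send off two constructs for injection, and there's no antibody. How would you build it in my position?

I'd make two UAS constructs, one with the whole 9 kb transcribed region from the BAC and one with the cDNA of the likeliest glial isoform. The genomic version lets glia splice it themselves, so you aren't betting your thesis on the short clone.

1. Before ordering cloning primers, check FlyBase and published glial RNA-seq, and do RT-PCR on heads. If the isoforms differ only in their UTRs, just buy the short clone. Otherwise, amplify the right one from head cDNA or have it synthesised.
2. Amplify the genomic region in two or three overlapping pieces with a high-fidelity polymerase, assemble by Gibson and sequence the whole plasmid. Check for nested genes and alternative first exons, since UAS will favour the first start you include.
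3. Add a small HA or V5 tag at an end shared by the isoforms, avoiding targeting signals, so you can confirm expression without your own antibody.
4. Inject both into one landing site, on a different chromosome from your mutation, such as attP40 or attP2. Allow about a month for cloning and two to three for balanced stocks. Meanwhile, cross repo-GAL4 into the mutant, remembering that it's on the third chromosome.
5. Compare rescued flies with wild type and with mutants carrying the driver alone or UAS alone, matched for age and sex. Include driver plus UAS in a normal background, since overexpression can itself impair climbing. If it does, lower the temperature.

The MiMIC is a swappable cassette. If it sits in a coding intron shared by all isoforms, you can convert it by crosses into a Trojan GAL4, which usually disrupts the gene and reports where it's expressed, or into a GFP protein trap. Check whether Bloomington already has either. These would show whether glia express your gene, but wouldn't give glia-only rescue.

As a fallback, order RNAi lines now. Knockdown with repo-GAL4 tests whether glia need the gene and requires no injections.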